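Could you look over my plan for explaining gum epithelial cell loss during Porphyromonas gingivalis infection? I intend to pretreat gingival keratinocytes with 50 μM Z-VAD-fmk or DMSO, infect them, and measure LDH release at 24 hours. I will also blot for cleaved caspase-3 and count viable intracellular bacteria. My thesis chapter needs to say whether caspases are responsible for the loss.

A quick verdict of "caspase-dependent" would claim more than these measurements can deliver, even if all three agreed. Z-VAD-fmk inhibits purified staphopain A, a Staphylococcus aureus protease that accelerates epithelial death, so its targets extend to a bacterial enzyme. Whether it affects a microbial protease in your infection is an open question, and one worth allowing for because the gingipains of P. gingivalis are also cysteine proteases.

Give most of your effort to a drug-free comparison. Try infecting keratinocytes lacking the caspases you suspect, together with matched controls, and express LDH release relative to fully lysed wells of each line. Less death in the deficient cells, at comparable infection, would support a requirement for those caspases.

Keep the blot as evidence that caspase-3 is processed, which can happen without its being needed. Keep the counts to check bacterial load, remembering that a protease could be inhibited while its producer survives perfectly well.

Draft the chapter using "Z-VAD-fmk-sensitive" for any protection, and start obtaining the deficient keratinocytes now.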